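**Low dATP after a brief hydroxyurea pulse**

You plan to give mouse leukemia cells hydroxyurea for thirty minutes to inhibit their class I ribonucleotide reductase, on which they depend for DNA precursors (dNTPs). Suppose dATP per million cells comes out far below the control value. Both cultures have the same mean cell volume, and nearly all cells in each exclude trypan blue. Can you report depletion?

Yes. Amounts per counted cell become ambiguous when treatment damages cells or changes their size. In *Sulfolobus solfataricus*, for instance, hydroxyurea lowers viability and raw nucleotide amounts, although three dNTPs rise relative to RNA precursors. Findings on such rises vary between labs, so a damaged culture calls for checking amounts per intact cell.

Your cultures, however, are equally intact and equal in size, so the counts already compare like with like. Depletion is also the expected result of inhibiting their class I enzyme. Report the fall in dATP per million cells as it stands.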